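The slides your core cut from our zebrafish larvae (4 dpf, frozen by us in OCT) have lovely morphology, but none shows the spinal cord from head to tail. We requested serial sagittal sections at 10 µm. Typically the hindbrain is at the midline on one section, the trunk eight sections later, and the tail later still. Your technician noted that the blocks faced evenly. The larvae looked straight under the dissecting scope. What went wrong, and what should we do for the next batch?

Most likely the larvae were tilted slightly relative to the cutting plane. Eight sections is 80 µm, which over 1 to 1.5 mm from hindbrain to trunk is only 3 to 5 degrees. The cord is just a few sections wide, so that is enough to lose it. Even facing only shows that the blade was parallel to the OCT surface, and a view from above won't reveal tilt in depth. It happens easily because the head and yolk are much thicker than the tail, and larvae drift in liquid OCT.

The other possibility is that they bent during fixation or freezing. You can tell from your existing slides by noting which section contains the notochord at several points along the body. A steady progression means tilt, whereas a sudden change or reversal means a bend.

For the next batch, fix the larvae lying straight, then set them on their sides in a thin layer of 1.5% low-melting agarose with 5% sucrose. Before it sets, make the two eyes overlap exactly and support the tail at the height of the head's midline. Cut out a small block with one face parallel to the body axis, and check it from the dorsal side, where any tilt is obvious. Sink it in 30% sucrose overnight at 4 °C and freeze it in OCT with that face down. If they must stay unfixed, orient them in a thin layer of chilled OCT and freeze immediately.

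The agarose block can itself freeze tilted in the mould, so another option is to bring it to us unfrozen. We can section a bed of OCT flat on the chuck, lay the aligned face on it and freeze it under chilled OCT. With the head angle and chuck rotation unchanged, that face lies in the cutting plane. Try this on spares first, and keep the agarose, since a bare larva tapers and its midline would still slope.

Send six to ten larvae, one per block, with the head end marked, so each can be aligned separately. Ask us to check sections as we reach the first eye, adjust the angle before the midline if needed, and keep every section. Cutting at 16 to 20 µm also helps, if your imaging allows it.

Even then, expect only some to give the whole cord in one section. Your current slides can still be stitched into a composite, and for fluorescence, a whole-mount confocal stack may be easier.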